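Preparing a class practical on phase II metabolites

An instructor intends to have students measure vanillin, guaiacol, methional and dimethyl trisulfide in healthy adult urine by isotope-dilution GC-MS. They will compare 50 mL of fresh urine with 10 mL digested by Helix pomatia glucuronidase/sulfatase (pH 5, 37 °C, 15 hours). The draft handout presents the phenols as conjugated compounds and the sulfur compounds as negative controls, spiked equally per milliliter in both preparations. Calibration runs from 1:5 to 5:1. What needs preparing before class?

The proposed negative controls are compounds that typically rise about ten- to fifteenfold in this digestion. Neither methional nor dimethyl trisulfide has an apparent conjugation site, and the increase remains unexplained. With equal spikes per milliliter, students would usually get ratios above 5:1 and might mistake the rise for proof of conjugates.

Rehearse with one urine. Quantify all four targets in a fresh portion, a digested portion and a portion incubated without enzyme, and include an enzyme-and-buffer blank. No correction is required when the digest alone increases. Otherwise, deal with an enzyme-free increase by correcting for it or shortening incubation, and deal with a high blank by subtracting it or changing enzyme.

Begin by trying a second bottle of standards for digests. Calculate each addition as expected fresh concentration × 10 mL × fold increase, allowing ten to fifteen for the sulfur compounds, about ten for vanillin and about 600 for guaiacol. Retain amounts that give calibrated ratios, and revise and retest the rest.

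Finally, remove the negative-control label from the handout and have students record the sulfur increases as material released or formed by treatment.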